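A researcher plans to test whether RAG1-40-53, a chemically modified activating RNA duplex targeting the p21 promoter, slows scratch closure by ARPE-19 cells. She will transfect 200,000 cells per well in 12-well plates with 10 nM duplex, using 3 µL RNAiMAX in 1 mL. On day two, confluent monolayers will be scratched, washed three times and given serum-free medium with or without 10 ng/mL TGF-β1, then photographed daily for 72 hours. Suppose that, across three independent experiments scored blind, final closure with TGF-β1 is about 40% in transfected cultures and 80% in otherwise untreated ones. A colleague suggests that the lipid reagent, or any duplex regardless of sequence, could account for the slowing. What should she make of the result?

Let's start with what we are comparing. The transfected cultures receive lipid, a duplex and a particular sequence, while the comparison cultures receive none of these. The colleague's explanation is therefore possible, but we need it to be large enough to halve closure.

Lipid transfection and scratch assays were worked out on robust, adherent cell lines. They rely on cells tolerating the reagent, forming an even sheet and staying attached when serum is withdrawn. ARPE-19 has those properties. We are also using an ordinary amount of RNAiMAX for a 12-well plate, and the cells reach confluence and are washed three times before closure is followed. Lipid injury severe enough to cost 40 percentage points would usually show up as rounding, detachment or a thinning monolayer. We might expect a small effect from the reagent, but hardly that much.

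What about any duplex at all? Retinal pigment epithelial cells do have sensors for double-stranded RNA, including TLR3. However, a short duplex at 10 nM is a weak stimulus, and the usual chemical modifications reduce immune recognition further. Again, a halving is unlikely.

We should also ask what slower closure means, since p21 restrains division. Confluence, serum withdrawal and TGF-β1 already limit proliferation, so reduced movement probably contributes substantially, although differences in cell number could play a part over 72 hours. Her question concerns closure, and either route would count.

She should read the drop from 80% to 40% as most likely a real effect of RAG1-40-53, with lipid or generic duplex effects contributing little. Lipid-only wells and a chemically matched control duplex are needed to demonstrate that, and we would expect both to close nearly as well as the untreated cultures given TGF-β1. Attributing the effect specifically to p21 is a further step, requiring p21 induction and loss of the slowing when p21 is knocked down.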